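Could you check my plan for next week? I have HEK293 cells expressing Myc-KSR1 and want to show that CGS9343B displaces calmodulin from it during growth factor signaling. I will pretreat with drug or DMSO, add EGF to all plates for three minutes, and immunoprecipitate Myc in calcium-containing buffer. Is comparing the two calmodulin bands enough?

No, you also need unstimulated plates. EGF itself can quickly remove calmodulin from KSR1, and this drug can prevent removal without affecting baseline binding. Your treated band could therefore be stronger, even after a long immunoprecipitation.

That pattern comes from one overexpressing fibroblast line, so first sample your cells at 0, 1, 5 and 10 minutes of EGF alone. Then run both treatments with and without EGF, at least three times. Divide calmodulin by captured KSR1, set resting DMSO to 1, and subtract resting from stimulated values. About −1 means complete release, and about 0 with drug means it was blocked.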